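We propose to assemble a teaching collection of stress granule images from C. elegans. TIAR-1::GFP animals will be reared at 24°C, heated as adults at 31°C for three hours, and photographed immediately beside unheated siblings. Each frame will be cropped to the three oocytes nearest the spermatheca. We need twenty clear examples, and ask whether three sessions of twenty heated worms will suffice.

Review: Any estimate of yield depends on how the material is grown, since earlier conditions can blunt a later response. Sparsely cultured heart fibroblasts, for instance, can lose the very calcium signal they were plated to display. Something comparable will happen in these worms. Rearing at 24°C leaves very few with large granules in the gonad core, and a collection of core images would require rearing at 20°C.

Your frames, however, contain only oocytes, which still form granules after warm rearing. Even if every core were blank, you would lose no pictures, so the suppression doesn't enter the calculation. Sixty animals is a reasonable allowance for twenty examples. Keep the strain at 24°C, book the three sessions, and photograph straight after heating as proposed.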